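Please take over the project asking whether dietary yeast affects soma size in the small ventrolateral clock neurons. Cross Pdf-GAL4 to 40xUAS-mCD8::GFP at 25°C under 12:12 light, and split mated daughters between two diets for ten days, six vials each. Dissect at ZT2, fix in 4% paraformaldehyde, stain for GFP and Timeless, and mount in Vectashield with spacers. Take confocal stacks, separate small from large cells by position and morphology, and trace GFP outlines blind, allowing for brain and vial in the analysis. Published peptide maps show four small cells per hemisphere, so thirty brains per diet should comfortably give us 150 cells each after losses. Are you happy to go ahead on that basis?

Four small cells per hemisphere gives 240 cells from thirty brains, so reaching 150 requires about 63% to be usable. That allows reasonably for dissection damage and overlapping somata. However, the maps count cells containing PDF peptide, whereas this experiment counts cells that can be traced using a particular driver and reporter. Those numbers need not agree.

The question is whether they agree for this driver. Large shortfalls arise when a line captures only part of a gene's regulation and misses some peptide-containing cells. Pdf-GAL4, though, is well established as labelling all four PDF-positive small neurons in either sex, and stained membrane GFP should show them clearly. The margin of 90 cells per diet is therefore available for ordinary losses.

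Fixed timing, spacers and blind tracing protect the size comparison, and the analysis accounts for shared brains and vials. Timeless may be faint at ZT2 because light promotes its degradation, but neither classification nor tracing depends on it.

Go ahead with the planned cross and thirty brains per diet. Replacing anti-Timeless with anti-PDF is a cheap improvement, and no separate pilot is needed.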